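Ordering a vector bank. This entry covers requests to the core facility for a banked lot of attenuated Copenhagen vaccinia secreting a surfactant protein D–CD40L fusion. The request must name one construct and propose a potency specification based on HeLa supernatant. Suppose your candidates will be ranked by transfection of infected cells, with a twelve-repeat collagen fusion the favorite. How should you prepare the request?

1. Build both the screen winner and the collagen-free linker virus. With pH5R at the thymidine kinase locus, G79–P114 collagen fusions screen best yet give much weaker supernatant as recombinants.
2. Infect identically seeded HeLa cells at a multiplicity of 0.1, so that both start equally.
3. Measure activity and immunoblot the medium at 48 hours, because these collagen viruses lose through lower protein yield, which the screen misses.
4. Bank the recombinant with the more active medium, and base the specification on its output, since that is what users will receive.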